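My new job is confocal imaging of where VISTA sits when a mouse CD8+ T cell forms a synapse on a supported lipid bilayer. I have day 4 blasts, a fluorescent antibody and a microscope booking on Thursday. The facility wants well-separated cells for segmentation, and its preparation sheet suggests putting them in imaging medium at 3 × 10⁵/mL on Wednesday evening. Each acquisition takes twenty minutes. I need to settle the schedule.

I should hold the blasts at 3 × 10⁶/mL or more and dilute each aliquot just before it goes onto the bilayer. Below about that concentration, surface VISTA disappears within a day, sometimes within hours, whereas crowded blasts keep it for three days or longer. Wednesday's suggested dilution could give me dark cells and a false story about activation removing the protein.

On Wednesday I will instead put 6 × 10⁵ live cells in 200 µL of culture medium into each well of a 96-well plate. If they need feeding, I will swap some medium without increasing the volume. On Thursday I will harvest one well per acquisition, label it, dilute it and image immediately, keeping the delay equal between samples. Flow staining of spare cells against an isotype will show whether VISTA is present at loading and after twenty minutes of dilution.

Only one laboratory's experience supports that concentration. Beforehand, I will check a range from 0.5 to 5 × 10⁶/mL overnight and use the lowest that leaves the cells bright and healthy.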